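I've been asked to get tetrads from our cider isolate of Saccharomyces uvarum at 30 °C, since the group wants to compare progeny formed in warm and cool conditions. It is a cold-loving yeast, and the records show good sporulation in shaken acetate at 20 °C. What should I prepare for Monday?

I should pour acetate agar plates for both temperatures. For this species, 30 °C is near the hot limit, where liquid may give almost no asci even though most cells could sporulate on agar. Cooling a failed flask would abandon the condition we care about. I'll grow cells overnight in YPD at 25 °C, resuspend them in water, spread them and wait ten days. The evidence covers few strains, so I'll put a flask beside the first warm plates and let the yield of four-spored asci settle the choice.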